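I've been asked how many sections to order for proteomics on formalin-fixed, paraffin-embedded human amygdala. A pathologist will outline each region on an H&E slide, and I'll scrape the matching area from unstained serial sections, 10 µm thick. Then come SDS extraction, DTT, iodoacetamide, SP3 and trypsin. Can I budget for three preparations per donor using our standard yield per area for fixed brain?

A borrowed yield figure fails if the new samples carry something that hampers the chemistry, and there is a stain in this workflow. When H&E tissue is reduced and alkylated in its lysate, as little as a fifth of the peptide may be recovered, probably because of eosin. For such tissue I'd wash the proteins on the beads first.

But the dye would have to reach my tube. The H&E slide is only a map, and the sections I scrape never meet eosin.

So the standard figure applies. I'll divide the peptide needed for three preparations by the expected yield per outlined area, order that many sections with our normal spares, and reduce and alkylate in the lysate as always.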